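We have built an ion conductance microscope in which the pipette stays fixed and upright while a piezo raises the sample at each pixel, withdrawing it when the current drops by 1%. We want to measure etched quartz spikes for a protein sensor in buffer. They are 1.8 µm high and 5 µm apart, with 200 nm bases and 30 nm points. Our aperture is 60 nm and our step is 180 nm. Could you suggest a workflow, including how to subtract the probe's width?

Establish that the spikes trigger withdrawal before correcting any widths. Deconvolution assumes widened peaks of full height, whereas you may get no peaks. Your walls are arctan[(200 − 30)/(2 × 1800)], or 2.7°, off vertical, and the points are smaller than your aperture and far smaller than your step. Such walls hardly restrict current, whichever part moves, so the 1% drop may come only at the floor.

Remount the pipette at 45° to the substrate and make the relative approach follow its axis. On your rig, that means adding an axial piezo or driving two stage axes together. Withdraw by more than 1.8 µm/sin 45°, for which 3.5 µm is sufficient. Each spike will hide 1.8 µm/tan 45°, or 1.8 µm, behind it, so rotate the chip for another view.

Raw spikes should resemble steps. Remove the slope by transforming into substrate coordinates, where height is (w + u)/√2, with w back along the pipette and u perpendicular and upward.

Measure noise on a calibration grid, since tilting may roughly double it. There is no established cutoff angle, so verify shape, spacing and absence of damage by electron microscopy.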